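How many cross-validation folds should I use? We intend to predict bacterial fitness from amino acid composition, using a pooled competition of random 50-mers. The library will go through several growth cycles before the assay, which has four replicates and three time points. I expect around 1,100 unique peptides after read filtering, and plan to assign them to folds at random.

Best answer: Five or ten will do, but what you're shuffling matters more. When records come from something that reproduces, unique ones can still be near copies, and holding out one while training on another tests little beyond recall.

Your growth cycles can generate peptides a residue or two apart that survive filtering in every replicate. Random assignment would put these relatives on both sides, probably flattering your accuracy and letting one family dominate the fit.

Cluster before splitting. Calculate all pairwise mismatch counts, flanks included, and form single-linkage families at a cutoff where membership is stable. Take the peptide with the smallest fitness standard error from each family, and deal those representatives into folds. If you also fit all the sequences, keep families together and include family as a random effect. Report the number of families as your independent sample size.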